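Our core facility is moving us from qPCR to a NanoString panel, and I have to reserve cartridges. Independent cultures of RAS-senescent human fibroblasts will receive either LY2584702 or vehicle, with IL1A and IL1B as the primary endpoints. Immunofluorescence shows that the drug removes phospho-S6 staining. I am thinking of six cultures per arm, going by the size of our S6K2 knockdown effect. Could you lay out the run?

Six per arm could easily miss the drug's effect. Losing S6K1 or S6K2 reduces cytokines without much loss of phospho-S6, and LY2584702 does nearly the reverse, erasing the marker while only trimming IL1A and IL1B. Neither your staining nor your knockdown justifies expecting a large change on any platform.

1. Adopt a provisional reduction of 20%, which makes δ = 0.32 on the log2 scale. This is a planning choice based on thin evidence, and there may be no detectable change.
2. Pilot the drug on the panel to check that choice and estimate σ, the within-arm standard deviation of normalized log2 counts.
3. Reserve about 19(σ/δ)² + 2 samples per arm, giving 80% power at two-sided α = 0.025 for each endpoint. A σ of 0.3 would call for 19.
4. Leave lanes for combined S6K1/2 knockdown and Torin1. In parallel wells, confirm that LY2584702 leaves phospho-4EBP1 and growth arrest intact.

If those controls respond and the drug barely does, report how large a reduction your confidence interval excludes. That outcome would not show that S6K is dispensable.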